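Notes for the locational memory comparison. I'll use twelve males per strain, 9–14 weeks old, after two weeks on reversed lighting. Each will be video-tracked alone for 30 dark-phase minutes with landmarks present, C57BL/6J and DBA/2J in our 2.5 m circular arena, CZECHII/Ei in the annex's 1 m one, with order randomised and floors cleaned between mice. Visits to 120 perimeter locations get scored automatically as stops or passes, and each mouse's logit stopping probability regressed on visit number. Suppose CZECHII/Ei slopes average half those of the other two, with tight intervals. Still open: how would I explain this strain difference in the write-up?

Before explaining the slopes, I need to ask what else separates these mice. Every CZECHII/Ei animal runs in the annex's 1 m arena and every other animal in the 2.5 m one, so strain is completely confounded with arena and room. Randomising order cannot fix that.

Could it plausibly halve a slope? Dividing each perimeter into 120 locations gives about 6.5 cm per location in the large arena and 2.6 cm in the small one, well under a body length. That changes what counts as a visit or a stop. At equal running distance, the small arena also yields roughly 2.5 times as many visits per location. If stopping changes with time or distance travelled, the slope per visit could fall to about 40% with no memory difference, which is close to my supposed result. Tight intervals would only measure that bias precisely.

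So I couldn't write this up as a strain difference in memory. I'd report that CZECHII/Ei slopes were shallower under different apparatus conditions, and restrict strain inference to C57BL/6J versus DBA/2J. Rescoring with equal physical bin widths would help but leave curvature, landmarks and room confounded. I need to run all three strains in the same arena, or each strain in both.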